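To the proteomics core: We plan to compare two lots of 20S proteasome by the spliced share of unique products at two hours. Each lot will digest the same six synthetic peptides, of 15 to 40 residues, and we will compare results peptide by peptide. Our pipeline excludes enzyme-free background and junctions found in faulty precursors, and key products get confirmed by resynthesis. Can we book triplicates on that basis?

Reply: Your substrates vary in size, and a score that responds to size can create a false difference between groups. Growth rate does this in yeast, where slow growers gain less volume before committing to division and so seem to commit early.

In digests, products retaining a substrate end are about half spliced, against roughly 13% of internal ones, so a lot given shorter peptides would look better at splicing. That requires unequal lengths across the comparison, however, and each of yours has the identical peptide on both sides. Book the 36 digests with your usual controls, and compare overall shares as planned.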